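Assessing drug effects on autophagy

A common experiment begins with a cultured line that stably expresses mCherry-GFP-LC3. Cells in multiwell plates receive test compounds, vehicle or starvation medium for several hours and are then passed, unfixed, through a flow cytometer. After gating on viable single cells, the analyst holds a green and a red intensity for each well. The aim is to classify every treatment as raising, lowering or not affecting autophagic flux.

A quick table of GFP/mCherry ratios can label a true inducer inactive. Acid quenches GFP, but mCherry is then degraded, and by six hours it may have fallen almost as far. Division erases the common change. It can likewise conceal an inhibitor that raises both signals, and flatter a drug that increases delivery without digestion. The essential remedy is to score the channels separately, each against a proper control.

1. Prepare a line expressing mCherry-GFP without LC3 and give it every treatment. Nonspecific shifts of several percent matter when real effects may be only a fifth of the signal.
2. Follow starvation over time, and adopt an early point at which both channels fall beyond replicate noise. Try six hours first.
3. For each line and channel, compute F = treated intensity / same-plate vehicle intensity. Use either means or medians throughout.
4. Compute R = F(LC3 line) / F(control line).
5. Report autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry). Positive values denote activation, and negative values denote inhibition.
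6. Plot one score against the other, drawing thresholds from vehicle variation in at least three independent experiments.
7. Identify inducers by GFP loss. Concurrent mCherry loss supports complete flux, and its absence suggests slow or limiting degradation.
8. Repeat across doses, since peak formation may bring no extra degradation.

To validate the assay, establish that bafilomycin A1 largely blocks both losses and that brief proteasome inhibition does not. In separate cells, use GFP-Rab7 turnover and LysoTracker staining to find doses that spare general endolysosomal activity. Confirm hits by LC3 immunoblot with and without bafilomycin. Examine fed and starved cultures against their own controls, because effects can reverse.

Findings differ among laboratories and reporter lines, so check mCherry's behaviour in your own system. Separate scoring has not been proved superior to per-cell ratios, which reduce expression noise and remain useful when mCherry is demonstrably stable. Fixed cells are unsuitable because they lack a lysosomal pH gradient.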